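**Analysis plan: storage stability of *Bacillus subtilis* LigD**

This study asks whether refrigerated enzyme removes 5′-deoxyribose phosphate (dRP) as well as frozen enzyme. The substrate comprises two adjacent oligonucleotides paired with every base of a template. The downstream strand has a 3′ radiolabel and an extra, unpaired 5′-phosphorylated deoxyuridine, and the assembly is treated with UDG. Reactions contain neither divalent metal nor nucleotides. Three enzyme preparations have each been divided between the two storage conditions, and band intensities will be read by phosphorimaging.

A buffer lacking metal and nucleotides gives false negatives with this enzyme when the DNA contains the one-nucleotide gap left by UDG and APE1. In our substrate every template base is already paired and the dRP dangles from a nick. No synthesis is needed, so we will use the reactions as designed.

1. We will measure protein concentration after storage and start with 60 nM enzyme and 1 nM DNA for 30 minutes at 30°C. A dilution series of frozen enzyme will identify a concentration at which release still responds to enzyme amount, since a plateau could conceal deterioration.
2. Both portions of each preparation will be assayed together at that concentration, using one substrate batch. Each set will include a tube given storage buffer in place of enzyme.
3. Reactions will be placed on ice and reduced with freshly prepared NaBH₄ at 100 mM. This preserves unreacted dRP during separation on a 20% polyacrylamide gel containing urea.
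4. After subtracting local background, we will calculate F = P/(P + S), where S is remaining dRP substrate and P is total product. We expect the 5′-phosphate band to dominate without metal, but will include any adenylated or ligated material. A sealed band will count only if it resists alkali, because joining directly onto dRP creates an alkali-labile site.
5. The matched blank will supply F₀, and corrected release will be (F − F₀)/(1 − F₀). A lane of DNA not treated with UDG will help identify unconverted starting material.
6. For each preparation, we will divide corrected release after refrigeration by corrected release after freezing. We will report all three ratios with their mean and range, averaging repeat lanes within a preparation first.

Ratios consistently below one, beyond the scatter of repeat lanes, will be read as poorer retention of lyase activity in the refrigerator. The conclusion will cover dRP release only, since these reactions measure neither synthesis nor sealing.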